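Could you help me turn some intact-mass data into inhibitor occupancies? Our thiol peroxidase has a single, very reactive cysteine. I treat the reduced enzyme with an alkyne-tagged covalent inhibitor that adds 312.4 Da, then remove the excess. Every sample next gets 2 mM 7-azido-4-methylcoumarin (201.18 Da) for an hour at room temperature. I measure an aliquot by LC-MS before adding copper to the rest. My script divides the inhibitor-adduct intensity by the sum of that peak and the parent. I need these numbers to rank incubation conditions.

Fix the denominator before ranking anything. Enzyme that escaped the inhibitor still has its reactive thiol, and millimolar aryl azide can modify such a thiol within an hour without copper. That would drain the parent peak and inflate your occupancy.

1. Deconvolute again, from at least 100 Da below the reduced parent to beyond the inhibitor adduct.

2. Assign remaining parent at 0 Da and inhibited enzyme at +312.4 Da. Add the sulfenamide, formed when the thiol attacks the azide and nitrogen leaves, at 201.18 − 28.01 = +173.17 Da. Do not expect this product to retain the full azide mass.

3. Add sulfur loss at −32.06 Da. Check your calibration well enough to tell it from dehydroalanine at −34.08 Da.

4. Run inhibitor-free enzyme with vehicle, with azide, and with azide after thiol blocking. Peaks that need both azide and free thiol should appear only in the second sample. Also run inhibited enzyme without azide, to check that it gives no −32 Da signal itself.

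5. Reacquire under softer source conditions. The origin of sulfur loss is unresolved, but if it falls as +173 Da rises, it probably comes from adduct breaking down in the instrument.

6. If the controls support the assignments, calculate occupancy as I(+312.4) / [I(+312.4) + I(0) + I(+173.17) + I(−32.06)], where I is integrated intensity. This assumes that the species ionize similarly.

7. Follow the azide reaction over time at 2 mM. The precedent is one unusually reactive cysteine with a different azidocoumarin, so your enzyme could react extensively or barely at all.

8. From now on, take the occupancy aliquot before adding azide. This is the cleanest measurement, and it will check your corrected values.

If you later need to test whether the fluorophore itself sticks to the enzyme, use 7-amino-4-methylcoumarin, which lacks the reactive azide.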